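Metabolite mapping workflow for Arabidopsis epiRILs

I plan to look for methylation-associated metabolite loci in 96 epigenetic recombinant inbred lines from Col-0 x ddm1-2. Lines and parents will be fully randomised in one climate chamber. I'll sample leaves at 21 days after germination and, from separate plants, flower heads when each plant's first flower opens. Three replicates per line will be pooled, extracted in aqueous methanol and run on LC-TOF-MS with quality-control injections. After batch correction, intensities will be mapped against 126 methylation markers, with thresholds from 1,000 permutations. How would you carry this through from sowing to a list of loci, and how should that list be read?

Stratify seeds together, sow in randomised positions, and record germination and flowering dates. Harvest at a fixed time of day, freeze immediately, and pool equal masses. Randomise extraction and injection order, align peaks, correct drift and batches, and discard features that are irreproducible in the quality controls. Log-transform intensities and scan each tissue separately against each feature's 5% genome-wide permutation threshold.

Could flowering differences masquerade as metabolite loci? That would require substantially different stages at harvest. Here, leaves share one age and should be largely vegetative, while flower heads are matched by stage, so development is unlikely to drive the list.

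Merge adjacent significant markers, group isotopes and adducts, and estimate the false discovery rate across features from the permutations. Report each locus with its tissue, metabolite, support interval, effect direction and variance explained. Read the list as broad regions where inherited methylation state is associated with metabolite abundance, providing candidates for causal follow-up, with small effects likely missed among 96 lines.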